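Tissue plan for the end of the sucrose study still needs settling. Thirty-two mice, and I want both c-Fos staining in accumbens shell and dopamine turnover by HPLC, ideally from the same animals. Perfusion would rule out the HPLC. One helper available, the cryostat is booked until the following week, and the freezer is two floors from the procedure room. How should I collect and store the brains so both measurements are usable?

Skip perfusion and split each fresh brain down the midline, fixing one half for c-Fos and freezing tissue from the other for HPLC. Immersion fixation works well for c-Fos in mouse tissue, and neither half needs the cryostat that week. Alternate left and right within groups.

Kill the mice about 90 minutes after the start of the final sucrose session, using cervical dislocation and decapitation if your protocol allows, since anaesthetics can alter dopamine metabolism. That timing suits c-Fos protein, but an early change in turnover may have faded, so you'd need separate animals at 20 to 30 minutes if that peak is the question. Stagger sessions ten minutes apart and do sixteen mice a day with groups interleaved, keeping waiting animals outside the room.

Split the brain on an ice-cold plate. From the HPLC half, cut a 1 mm coronal slice about 0.7 to 1.7 mm anterior to bregma, punch the accumbens around the anterior commissure, and freeze it in a preweighed tube on dry ice. Aim for a consistent two to three minutes from decapitation. Your helper can handle timing, tubes and fixation, with fixative kept away from your tools. A covered dry ice box at the bench means just one trip to the minus 80 freezer per session. On assay day, homogenise in cold 0.1 M perchloric acid with about 0.1 mM EDTA, spin, and measure DOPAC and HVA relative to dopamine.

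For the other half, trim off the back of the brain and immerse the front in 10 to 15 mL of fresh 4% paraformaldehyde for 24 hours at 4 °C. Transfer to 30% sucrose in PBS with 0.02% azide, where it can wait refrigerated until you cut 40 µm sections. Residual blood raises background, so quench with hydrogen peroxide for DAB or use a far-red fluorophore.

Practise on two spare brains, because the medial shell lies close to the midline and a crooked cut can damage it.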